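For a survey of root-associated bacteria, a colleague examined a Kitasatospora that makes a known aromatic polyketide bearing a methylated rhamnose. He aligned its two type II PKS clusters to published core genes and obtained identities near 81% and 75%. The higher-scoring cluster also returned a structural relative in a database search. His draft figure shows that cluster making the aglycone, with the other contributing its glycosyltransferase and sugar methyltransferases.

Such rankings arise from shared ancestry, so the actual producer can trail at every core gene and miss the relative's hit. The figure's division of labor is therefore unsupported. He should locate the sugar pathway by genome-wide tblastn with characterized proteins. If the weaker cluster alone holds those genes beside a complete minimal PKS, he should provisionally draw the whole pathway there, adding a partner only if missing functions or experiments require one. Findings differ among laboratories, so he should test the redrawn route by ketosynthase knockout and complementation.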